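How could blocking a protein's destruction leave you with less of it? Give cells a long, heavy dose of the proteasome inhibitor MG132, and the messenger RNA from an introduced gene can fall. Nobody knows why. You meant to study disposal, but you also changed manufacture.

Or take leukaemia cells induced to mature in the presence of L-778,123, which prevents lipid attachment to proteins. Their maturation genes switch on, yet surface markers stay low, probably because transport fails. Twice, then, the experimenter's tool has tampered with the evidence.

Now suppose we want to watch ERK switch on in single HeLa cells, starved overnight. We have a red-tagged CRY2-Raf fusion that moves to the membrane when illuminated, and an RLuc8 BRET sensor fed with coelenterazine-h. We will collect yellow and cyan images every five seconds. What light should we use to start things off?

Ask what else receives your treatment. If the machinery making the signal does, the signal can move while the process stands still. Our drug is light, and our counterpart to manufacture or transport is the luciferase reaction. Should that lose more cyan than yellow, we would announce ERK activity that wasn't there.

And here is something you couldn't deduce. Several seconds near 440 nm, close to where CRY2 absorbs best, can do exactly that. RLuc8/coelenterazine-h emission drops, the ratio climbs, and recovery takes up to about two minutes. The mechanism remains unproven.

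Fortunately, CRY2 also responds at 490 nm. So give it 100 milliseconds there, through a narrow filter, starting at roughly 55 µW/cm². Watch for the red tag reaching the membrane. Then flash sensor cells that lack CRY2, with substrate present, and make sure their ratio holds steady.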